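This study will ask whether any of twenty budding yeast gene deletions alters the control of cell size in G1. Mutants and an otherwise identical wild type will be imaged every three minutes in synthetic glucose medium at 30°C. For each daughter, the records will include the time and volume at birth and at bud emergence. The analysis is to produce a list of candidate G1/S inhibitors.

The primary outcome will be the mutant-minus-wild-type difference in median G1 minutes, calculated within birth-size bins and averaged across them. Size-matched volume gain will serve as a cross-check.

Gain cannot stand alone because, at equal birth size, average daughter G1 barely changes across media with doubling times of 86–124 minutes. Slow growers consequently bud smaller and resemble inhibitor mutants.

Neither smallness nor diminished gain will qualify a strain by itself. We will list a gene when its deletion lowers both size-matched duration and gain.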